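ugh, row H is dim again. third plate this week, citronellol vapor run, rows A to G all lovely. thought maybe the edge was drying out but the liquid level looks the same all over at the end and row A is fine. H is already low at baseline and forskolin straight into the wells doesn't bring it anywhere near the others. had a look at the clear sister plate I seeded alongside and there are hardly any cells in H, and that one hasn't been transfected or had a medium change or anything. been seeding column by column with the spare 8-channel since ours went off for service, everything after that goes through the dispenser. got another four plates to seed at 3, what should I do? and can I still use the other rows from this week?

It's almost certainly the spare 8-channel underdelivering on the channel that seeds H. The sister plate was short of cells before any transfection or medium change, and too few cells explains both the low baseline and the weak forskolin response. The final levels would look even because the dispenser and medium changes reset the volumes.

Before 3, I'd do this:

- Fit fresh tips, draw up your seeding volume of medium, and hold the pipette upright for 20 seconds. Look for a low level or drip at H, then dispense into a spare plate and compare. Weighing water is better still, at 1 mg per µL.
- If H is short, reseat that tip and check for a damaged cone or O-ring. Unless that clearly cures it, borrow another multichannel or use a repeater or single channel, remixing the cells often.
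- If the volumes match, check that the reservoir sits level and all eight tips stay submerged. Seed a few columns of a clear plate with the pipette turned around. If the sparse row moves to A, it's still the pipette.
- Whatever you use, seed a clear plate first and check H under the microscope after ten minutes of settling, before committing to the four white ones.

If you're stuck with the spare, use seven tips for A to G and fill H with a single channel. Label it so nobody else gets caught.

And yes, you can use rows A to G from this week, provided their baselines and forskolin responses are consistent, as it sounds like they are. Exclude H from all three plates and record it as a seeding fault. I wouldn't rescue it by normalizing, since sparse cells can transfect and respond differently. If H held replicates, you just have one fewer, while any condition found only there needs repeating. If that was your only vector control, treat the citronellol responses as provisional and repeat that comparison on today's plates, with controls spread across rows.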